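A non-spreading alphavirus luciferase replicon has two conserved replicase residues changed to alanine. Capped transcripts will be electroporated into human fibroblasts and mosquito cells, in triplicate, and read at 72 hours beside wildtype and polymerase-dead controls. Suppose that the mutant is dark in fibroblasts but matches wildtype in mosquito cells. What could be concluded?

A handicapped genome is being copied for days before it is judged. In any multiplying population, rare members that shed a handicap can replace the rest. Yeast that survive continuous Cas9 cutting of repeated DNA have mostly lost the Cas9 gene, probably because those that keep cutting die.

Here the alanines are the handicap, and luciferase reports whichever RNA replicates, so the mutant's fitness may be overstated.

Even without spread, wildtype sequence can take over within 48 to 72 hours in one host and not another, making a shared requirement look host-specific. Before calling the residues dispensable, remove template DNA and sequence RT-PCR products from the input and the mosquito cells. Inspect each altered base. If wildtype peaks have risen, discard those fitness values and repeat from a freshly verified clone.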